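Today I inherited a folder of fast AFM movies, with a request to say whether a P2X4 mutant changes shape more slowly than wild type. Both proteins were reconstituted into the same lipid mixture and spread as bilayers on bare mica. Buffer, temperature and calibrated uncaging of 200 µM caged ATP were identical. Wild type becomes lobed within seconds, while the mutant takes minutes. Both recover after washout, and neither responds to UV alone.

Most people would start by plotting the lobed fraction against time, and so will I. A response taking minutes would make me suspect the support if the receptors were stuck to polylysine, which may restrict motion or sequester ATP. These sit in bilayers over uncoated mica, where wild type responds promptly, so I have no reason to change surfaces.

I will score all trackable particles blind, estimate each recording's time to half its final response, and compare across preparations. If the gap holds, I will report that the mutant rearranges more slowly.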